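A blot for glutamate chains is meant to show how strongly the enzyme TTLL11 modifies tubulin. In cells, however, the enzyme also modifies another protein that runs between the two tubulins. Unless that band is excluded, mutants that work poorly on tubulin receive credit for it.

Similarly, a gel is meant to show the purity of an antibody fragment built from a heavy and a light chain. Inactive pairs of heavy chains are nearly the same size and pass as good product. Both measurements absorb a neighbour into the target.

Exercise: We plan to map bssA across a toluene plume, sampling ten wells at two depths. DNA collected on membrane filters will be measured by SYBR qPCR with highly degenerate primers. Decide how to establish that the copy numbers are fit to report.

Solution: This detector also responds to many species, and sizing cannot separate those that coincide. The dye corresponds to the blotting antibody, and similarly sized copies of unrelated genes to the heavy-chain pairs. Our map could exaggerate degradation potential.

A correct band and Sanger match would leave that inflation possible, since both can occur when most sequence types cannot be confirmed as bssA. Collect uncontaminated groundwater from the same site, and deep-sequence its products alongside those from high and low wells. Calculate each target read fraction, with and without unresolved reads counted as target, and check whether scaling by it preserves the contrast with background. Until then, report apparent copies that may be overestimates.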